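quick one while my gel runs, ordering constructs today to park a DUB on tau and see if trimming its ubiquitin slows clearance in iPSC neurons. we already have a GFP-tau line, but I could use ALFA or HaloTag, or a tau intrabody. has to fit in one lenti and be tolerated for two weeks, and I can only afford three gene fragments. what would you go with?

I'd keep the GFP-tau line and use the GFP nanobody vhhGFP4 with the weakening mutation R35Q (the arginine just before the framework 2 tryptophan). The original binds so tightly that even a dead DUB fusion may slow clearance, hiding the effect of trimming. Order the R35Q nanobody, the USP21 catalytic domain (roughly residues 196 to 565) and its inactive C221A version. USP21 cuts most linkage types, which helps when you don't know which chains matter. Design the overlaps so you can also PCR out nanobody-only and untethered DUB controls.

The fusion is only about 1.5 kb, so it fits in an all-in-one Tet-on lenti with a 2A-mCherry marker. Use a flexible linker of about 15 residues and titrate doxycycline from 10 to 500 ng/mL, since two-week tolerance needs testing. If your NGN2 is dox-driven, use the synapsin promoter instead and transduce after differentiation at low MOI.

ALFA is the better choice if you later want tau without bulky GFP, but it means retagging. Halo also needs retagging and is mainly worthwhile for chemically timed recruitment. An intrabody reaches untagged tau, but may itself alter clearance or aggregation.

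Compare active against dead fusion at matched mCherry, because the nanobody can brighten GFP. Tau turns over across days, so measure clearance by SILAC pulse-chase, as neurons won't tolerate cycloheximide for long enough. Before committing to the full two weeks, confirm that tau actually loses ubiquitin with a denaturing GFP pulldown and ubiquitin blot. The best affinity for tau is uncertain, so if the active fusion trims no better than untethered DUB, revert R35Q by PCR and recheck active against dead.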